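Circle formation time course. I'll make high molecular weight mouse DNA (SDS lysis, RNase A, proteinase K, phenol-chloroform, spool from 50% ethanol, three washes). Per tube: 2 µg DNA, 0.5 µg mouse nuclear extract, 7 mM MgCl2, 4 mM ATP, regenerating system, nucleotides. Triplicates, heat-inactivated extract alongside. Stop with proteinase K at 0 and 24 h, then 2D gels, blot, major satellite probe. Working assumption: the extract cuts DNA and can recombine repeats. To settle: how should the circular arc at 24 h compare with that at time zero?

Major satellite is a long tandem array of 234 bp repeats, so cutting followed by recombination within one molecule can excise circles of many sizes. Relaxed circles run as an arc separate from linear DNA. Spooling favours long DNA and leaves most small circles behind, so the starting arc should be weak.

Could old circles be caught in the long DNA and simply be freed as the extract cuts it? Heat-inactivated extract wouldn't reveal that, since it neither cuts nor recombines. However, a substantial pool would have to stay held through SDS, proteinase K, phenol, dilution into the reaction and electrophoresis. No protein remains to tether them, and a circle threaded on linear DNA can slide off the end. Circles that merely came down with the spool should separate on the gel and be counted at time zero. Hidden circles are therefore an unlikely source of any marked increase.

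Active extract has the magnesium, sustained ATP and nucleotides needed for repair and ligation. Over 24 h, the linear signal should shift towards smaller sizes while circles accumulate. Heat-inactivated tubes should resemble time zero. I'll compare the triplicates on the same exposure, expressing arc signal relative to total satellite signal, with the fold change left to be measured.

**The circular arc should be clearly stronger at 24 h than the faint or undetectable arc at time zero, reflecting newly formed satellite circles.**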